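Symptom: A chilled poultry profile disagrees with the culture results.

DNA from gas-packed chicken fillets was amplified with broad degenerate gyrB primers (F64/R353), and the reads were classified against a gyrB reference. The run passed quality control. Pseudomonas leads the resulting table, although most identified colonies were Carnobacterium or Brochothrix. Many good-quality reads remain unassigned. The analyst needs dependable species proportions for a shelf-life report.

Likely cause: The unassigned reads may be parE, a gyrB paralogue and the main PCR product from both Carnobacterium and Brochothrix. A gyrB-only reference throws away roughly three quarters or more of their signal. Pseudomonas contributes no parE reads, so its share rises.

Remedy: Return to the unfiltered reads. Rebuild the reference with the amplified region of each gene from several genomes per species, recording gene and species for each entry. Reclassify with cutoffs suited to the variation in that reference. Report (species gyrB + species parE) / (sample gyrB + sample parE). Leave the sums unhalved, since species rich in parE reads do not seem to be overestimated this way. Separate the genes only for checks or for counting lineages, as one strain can give a variant of each.

If disagreement persists: Combining the genes does not remove every bias, and Brochothrix can remain tens of times lower than in 16S profiles. Support for the correction comes from few foods, so verify it with a mock community and with 16S or species-specific qPCR.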